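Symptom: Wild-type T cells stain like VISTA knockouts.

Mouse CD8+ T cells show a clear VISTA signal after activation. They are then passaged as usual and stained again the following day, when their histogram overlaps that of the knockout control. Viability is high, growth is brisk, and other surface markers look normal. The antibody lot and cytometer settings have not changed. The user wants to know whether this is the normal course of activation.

Likely cause: The passage left the cells too sparse. Surface VISTA disappears within 24 hours below about 3 × 10⁶ cells/mL, and standard splits are three- to sixfold lower than that. Blaming activation overlooks that dense activated cultures stay positive for 72 hours or longer.

Remedy: Start with a culture that still stains. After each wash or passage, plate at least 6 × 10⁵ live cells per 200 µL in 96-well plates.

Confirmation: The cutoff has not been widely tested, so stain dense and routinely split wells the next day. Signal in only the dense wells implicates dilution.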